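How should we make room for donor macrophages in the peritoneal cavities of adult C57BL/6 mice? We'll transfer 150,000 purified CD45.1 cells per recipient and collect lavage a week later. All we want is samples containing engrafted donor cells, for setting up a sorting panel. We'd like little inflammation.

Clodronate liposomes will do it. They act beyond their intended target, which misleads whenever a treatment's whole effect is assigned to that target. Lake ecologists risk this with BES, an inhibitor of methane-producing microbes that can also stimulate methane production, possibly by photosynthetic bacteria.

Here, even a small dose kills most liver Kupffer cells within a day and seemingly some omental macrophages, with TIM4-negative recruits later masking the liver's loss. That could misdirect a claim about what cavity macrophages do. You are making no such claim, and need only a vacant cavity.

So use the ordinary method. Dilute 12.5 µl of 5 mg/ml stock to 250 µl with PBS and inject intraperitoneally. This 0.0625 mg clears the residents without overt neutrophilia. Transfer your cells eight days later, and collect as planned.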